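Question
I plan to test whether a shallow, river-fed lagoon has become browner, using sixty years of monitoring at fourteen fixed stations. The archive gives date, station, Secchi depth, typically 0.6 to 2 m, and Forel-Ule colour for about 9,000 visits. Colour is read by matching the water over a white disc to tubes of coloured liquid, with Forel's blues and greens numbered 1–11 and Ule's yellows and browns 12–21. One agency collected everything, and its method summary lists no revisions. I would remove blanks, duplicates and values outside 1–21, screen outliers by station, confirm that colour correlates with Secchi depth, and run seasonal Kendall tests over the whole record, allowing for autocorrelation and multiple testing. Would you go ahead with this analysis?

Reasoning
Nine thousand visits from one agency sounds like a sound record, and a rank test suits ordered colour classes. Ties are manageable, and season and autocorrelation are covered. What I need to consider is whether the same water would have received the same number throughout.

Could the bottom be colouring the readings in such a shallow lagoon? The observer looks at water over an opaque disc, which hides the bed, so I doubt that is the main problem. The disc does set the light path, though, since it is conventionally held at half the Secchi depth. The two measurements are thus physically linked, and their correlation cannot certify that colour was recorded consistently.

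Then there are the tubes. Coloured solutions can age and get replaced, which could produce drift followed by jumps. More fundamentally, the rack limits what anyone can write down. Forel's tubes and Ule's are two ranges, and an observer carrying only the first would record brown water as 11 or leave a blank. If the brown tubes arrived later, an unchanged lagoon would appear to turn brown at every station. With river input and visibility of only 0.6 to 2 m, I would expect plenty of water beyond 11, so that ceiling would matter here.

Would my cleaning catch it? Every capped value lies within 1–21, none would be an outlier, and deleting blanks might erase a clue. The correlation could survive too. A summary listing no revisions is weak reassurance, because both racks could go under the same method name. I do not know that this happened, but I am confident that my analysis could mistake it for highly significant browning.

I would hold the trend tests until I had plotted the raw counts of each colour class by year and station, blanks included. An early ceiling at 11, or a simultaneous jump without a change in Secchi depth, would send me to the agency's equipment records, and I would test only within periods of comparable tubes. If the brown classes appear throughout without such breaks, I would run the whole record as planned.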